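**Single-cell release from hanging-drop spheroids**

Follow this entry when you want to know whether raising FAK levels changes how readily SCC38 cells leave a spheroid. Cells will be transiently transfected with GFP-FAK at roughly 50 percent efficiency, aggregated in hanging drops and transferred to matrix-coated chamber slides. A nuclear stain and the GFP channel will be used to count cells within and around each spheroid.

A quick tally of green against nongreen cells would suggest that FAK prevents release, which is backward. Transfection with GFP-FAK makes these spheroids shed, but most departing cells lack visible GFP, and green cells rarely go.

1. **Set up separate drops of GFP-only transfectants every time.** They supply the baseline that the nongreen cells cannot. Match spheroid size and transfection efficiency so that neither distorts the comparison.

2. **Log each cell's color and whether it is interior, at the edge or detached.** Counting only green cells would miss most of the response.

3. **Find the proportion detached among all cells, green cells and nongreen cells.** Dividing by each group's own count allows for unequal group sizes.

4. **Subtract the equivalent GFP-only proportion for each independent transfection.** Controls may shed no cells, which would leave a fold change undefined.

5. **Lead the report with the result for all cells.** Decide from that difference whether the construct promotes release, and then state which color group contributes it.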